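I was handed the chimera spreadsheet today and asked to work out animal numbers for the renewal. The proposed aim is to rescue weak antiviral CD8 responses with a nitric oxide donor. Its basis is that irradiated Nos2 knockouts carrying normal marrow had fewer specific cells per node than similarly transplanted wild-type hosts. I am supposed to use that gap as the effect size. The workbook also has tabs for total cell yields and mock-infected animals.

What does that gap measure? The aim assumes weaker division, but the precursors may never have gathered. Irradiated Nos2-deficient hosts can lose the ability to trap lymphocytes in inflamed nodes. If ours did, iNOS might really be a brake, and the rescue would rest on a backwards reading. Normal nodes in our ordinary knockouts are no reassurance, since they escape the defect. The evidence is slim and the vasodilation explanation untested, so I need our own numbers.

I will start with the yields. For each host type, I will divide the infected geometric mean by its own mock value, then repeat with bystander lymphocytes only. The group-by-infection interaction on log counts will give me confidence intervals for the difference. I must also request infected and mock unirradiated mice of both genotypes.

If swelling is comparable and the intact mice point the same way, I can do the power calculation. If only the knockout chimeras stay near one, I will mark the stromal role unresolved and suggest budgeting for conditional deletion without irradiation.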